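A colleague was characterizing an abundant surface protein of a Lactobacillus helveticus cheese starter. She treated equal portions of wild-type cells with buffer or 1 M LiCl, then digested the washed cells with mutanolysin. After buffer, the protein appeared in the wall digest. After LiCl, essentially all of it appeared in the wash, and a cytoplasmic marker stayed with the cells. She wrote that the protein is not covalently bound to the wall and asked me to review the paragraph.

The usual approach is to infer attachment from what washes remove, and it fails when resistance is taken as proof of a covalent bond. A tightly held protein can survive washing and emerge on wall digestion even without sortase, so that claim needs a mutant or chemical evidence.

Her protein, however, came off intact cells in salt, which does not break a covalent link to peptidoglycan. Her conclusion rests on successful extraction, and the ordinary reading holds. I approved the paragraph as written and requested no further experiments.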